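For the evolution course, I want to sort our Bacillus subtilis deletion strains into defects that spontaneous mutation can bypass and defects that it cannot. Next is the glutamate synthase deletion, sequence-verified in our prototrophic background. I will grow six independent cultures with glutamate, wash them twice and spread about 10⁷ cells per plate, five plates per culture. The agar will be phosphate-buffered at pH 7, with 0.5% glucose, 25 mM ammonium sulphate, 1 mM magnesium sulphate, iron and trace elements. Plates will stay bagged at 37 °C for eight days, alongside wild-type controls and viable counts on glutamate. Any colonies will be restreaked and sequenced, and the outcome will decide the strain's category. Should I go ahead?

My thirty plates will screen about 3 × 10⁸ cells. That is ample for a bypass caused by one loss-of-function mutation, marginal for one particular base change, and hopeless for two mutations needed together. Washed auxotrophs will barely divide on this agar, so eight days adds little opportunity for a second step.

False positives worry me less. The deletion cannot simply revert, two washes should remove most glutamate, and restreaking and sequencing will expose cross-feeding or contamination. My controls say less about false negatives, because the wild type uses the very pathway that a suppressor must do without. I need to ask what the substitute reaction would require. One candidate is aspartase working in reverse, adding ammonium to fumarate. An enzyme that normally releases ammonium may assimilate it usefully only at high concentrations, so the standard recipe could hide even a common mutant. More ammonium might also allow slight parental growth and hence further mutations, easing my worry about numbers, though that is only a possibility.

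I'll divide each washed culture among plates with 25, 60 and 135 mM ammonium sulphate, keeping the inoculum and eight-day incubation and checking wild-type growth at every concentration. A series is necessary because I can't calculate where the threshold might lie. Colonies that restreak at their own concentration and retain the deletion will make the strain bypassable. If all plates stay empty, my entry will state the concentrations and cell numbers tested, since rarer routes would remain possible.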